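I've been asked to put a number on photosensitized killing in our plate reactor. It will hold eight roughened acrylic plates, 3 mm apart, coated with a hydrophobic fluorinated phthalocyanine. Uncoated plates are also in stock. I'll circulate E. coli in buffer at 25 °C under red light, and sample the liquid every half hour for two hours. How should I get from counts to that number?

Whatever I call zero needs thought, because the obvious candidate is an exposed material that could lower counts unaided. If a baseline does that, the treatment gets credit only for beating it. I remember that antiviral films can score almost nothing against stainless steel, since prolonged wet contact with the metal already depletes certain viruses.

Bare acrylic would be my steel. It can pull many cells from suspension, probably by holding on to them, and I could end up reporting a good reactor as mediocre.

I'd have guessed that a hydrophobic coating catches more cells, but this one can nearly abolish the loss. Deducting the bare result would then correct for something absent. That rests on one strain in buffer, so I'll measure it: coated and bare, lit and dark, three runs each, with identical spacing and flow. My number will be the coated plates' lit-minus-dark log reduction, less the corresponding bare difference. I'll list the bare loss separately.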